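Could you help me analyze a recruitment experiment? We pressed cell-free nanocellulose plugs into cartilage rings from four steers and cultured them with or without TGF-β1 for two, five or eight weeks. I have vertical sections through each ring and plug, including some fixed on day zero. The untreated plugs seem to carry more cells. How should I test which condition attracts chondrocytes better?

Score the cartilage too. Its surface can erode in culture, apparently freeing cells, so deteriorating controls may look better at recruitment.

In each blinded section, count implant cells and grade the articular surface against day zero: 0 for smooth, 1 for lamina splendens (outermost layer) lost, 2 for moderate erosion, 3 for complete surface loss. Summarize per explant, then compare treatments overall and at similar grades and times. Fewer cells with smoother surfaces suggests protection without excluding attraction. Barely overlapping grades leave the question open.

Matching is unvalidated and labs' results are mixed, so check whether your counts rise with erosion.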